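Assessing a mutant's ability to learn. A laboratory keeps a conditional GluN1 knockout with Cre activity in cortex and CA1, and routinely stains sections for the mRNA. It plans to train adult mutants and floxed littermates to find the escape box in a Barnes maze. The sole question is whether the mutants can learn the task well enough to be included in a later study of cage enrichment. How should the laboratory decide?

The appropriate design is an ordinary littermate comparison. Extra work becomes necessary when normal behavior and near-normal staining are used to argue that a Cre-positive region retains its receptors. In adult CA1 of one line, those reassuring findings accompany an absence of detectable spontaneous NMDA currents in approximately half the pyramidal neurons, so a claim of sparing calls for recordings from individual cells.

Here the laboratory asks only whether the animals can learn. A mouse that learns the location has shown that ability, however many of its neurons lack receptors. Recordings would not change the answer.

First, define adequate performance before training begins. Suitable measures include errors made before reaching the escape hole and preference for the target location in a probe trial. Choose the number of animals to give useful precision on the main measure.

Second, draw mutants and floxed controls from several litters, balancing age and sex. Littermates share genetic background and rearing conditions, which makes them the fairest comparison.

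Third, code the animals so that the tester does not know their genotypes. Habituate them equally and mix the testing order.

Fourth, train both groups on one schedule with fixed room cues and lighting. Clean the platform between trials to remove odor trails. Record path length and speed as well as latency, because a slow mouse may know the location perfectly well.

Fifth, remove the escape box for the probe trial and measure how strongly each animal favors its former position.

Finally, analyze the results with the mouse as the unit, accounting for litter and repeated trials. Report each group's performance and the difference between them with confidence intervals, since a nonsignificant difference alone does not demonstrate competence.

If the mutants meet the preset standard, conclude that they can perform the task and enroll them in the enrichment study.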